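A hasty reader, seeing fly neurons release less transmitter after prolonged silencing of one gene, would credit that gene with the whole loss. Yet its working partners can fall almost as far as if they had been targeted themselves, possibly through coordinated regulation.

Antibody mapping has a similar trap. A mutation that restores a missing sugar on HIV's envelope blocks antibodies against the bare patch, but also those against a neighbouring site, inflating the patch's importance. In both cases, an intervention reaches further than its label says.

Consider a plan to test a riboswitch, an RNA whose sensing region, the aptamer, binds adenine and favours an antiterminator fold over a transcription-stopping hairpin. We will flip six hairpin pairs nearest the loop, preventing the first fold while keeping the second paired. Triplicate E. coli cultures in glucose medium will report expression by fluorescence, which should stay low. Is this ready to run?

Once again, the selectivity of the change is taken on trust. The antiterminator is the target, and the hairpin, built partly from the same bases, is the bystander. The twist is that injuring this bystander reverses the result instead of exaggerating it. Transcription runs on, the cells shine, and a real antiterminator looks unnecessary.

As few as four flips at the loop end can impair such a terminator, even with its pairing, GC content and trailing run of uracils unchanged. That figure comes from one hairpin and remains unexplained, so calculated stability cannot certify another.

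The plan needs two additions. First, introduce flips one pair at a time from each end of the shared stretch, since only two or three may be usable. Second, test each hairpin without the aptamer and the antiterminator's upstream strand. Draw conclusions from the smallest mutants that stop transcription normally alone and keep the complete switch off, with or without adenine.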